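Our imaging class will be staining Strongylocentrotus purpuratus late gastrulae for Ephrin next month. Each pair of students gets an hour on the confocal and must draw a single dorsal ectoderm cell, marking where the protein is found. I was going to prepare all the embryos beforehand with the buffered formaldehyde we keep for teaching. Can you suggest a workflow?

Prepare the class material in PEM fixative, or the drawings may omit the main site of staining. In this cytoskeleton-stabilizing buffer, most dorsal Ephrin signal is on cytonemes, slender projections from the base of each cell. They are present in life. From the limited observations available, everyday formaldehyde and methanol leave them unseen while lighting up the proper tissue, so students would have no hint that anything was missing.

Beforehand, make up the formaldehyde, PIPES, EGTA and magnesium mixture according to an established sea urchin method. A 20-minute fixation in modified PEM does the job. Have the students rinse in PBS, block, and label with anti-Ephrin plus phalloidin to show the actin in the projections.

At the microscope, they should find a side view of the ectoderm, pick out its basal surface with DIC, and frame enough blastocoel for projections 15 µm long. Ask them to inspect the ventral side too, where cytonemes carry no Ephrin. Then have them draw their dorsal cell from the PEM material, projections included.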